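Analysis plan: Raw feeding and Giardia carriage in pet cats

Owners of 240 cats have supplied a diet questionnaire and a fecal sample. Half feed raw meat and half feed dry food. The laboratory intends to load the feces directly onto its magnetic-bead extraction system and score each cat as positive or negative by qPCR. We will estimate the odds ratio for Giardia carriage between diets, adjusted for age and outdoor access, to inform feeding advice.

The feces reach the extractor without cleanup, which can leave nearly every reaction inhibited. If inhibition varies with diet, missed infections could create or conceal an association, and adjusting for age will not correct it.

We will therefore pilot a wash on paired aliquots from both groups, including known positives, all stored alike. Under a hood, in resistant tubes, 100 mg of homogenized feces will receive 1 mL of chloroform:methanol (2:1 by volume). After 30 seconds of vigorous mixing, 10 seconds of vortexing and 5 minutes at 2,000 rpm, both liquid phases will go to halogenated waste. All solids, including interface material, will be dried at 40°C for at least 10 minutes, until solvent-free, and extracted. Lipids dissolve, while DNA mostly stays behind.

Using a fixed foreign DNA spike, we will calculate ΔCt as extract Ct minus mean same-run water Ct. Because supporting evidence is limited, adoption requires lower ΔCt and positives amplifying no later. Negatives with ΔCt above 3 will be diluted or repurified before modeling, and unresolved samples will be reported by diet as indeterminate.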